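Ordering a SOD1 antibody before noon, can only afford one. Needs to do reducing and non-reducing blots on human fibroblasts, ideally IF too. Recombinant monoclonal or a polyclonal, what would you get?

I'd get a rabbit polyclonal raised against full-length human SOD1. SOD1 has an internal disulfide that can persist in SDS, and a monoclonal may favour the reduced or oxidised form, distorting your comparison. Recognising several epitopes makes that less likely and improves your chances in fixed cells.

Before ordering, check these in order:

1. The immunogen should be the whole protein, since a short peptide polyclonal loses that advantage. Avoid antibodies sold as specific for misfolded or mutant SOD1.
2. The datasheet should show a clean endogenous band at about 16 to 20 kDa in human lysate, ideally with a knockout or knockdown control.
3. Look for IF images in human cells, with diffuse cytoplasmic and some nuclear staining. Compromise here if you must.

A recombinant monoclonal is the better buy if it has convincing data on both reducing and non-reducing blots, or if you need years of consistent supply. It also wins if IF becomes the priority and it has knockout-validated staining.

When it arrives, lyse with 50 mM NEM to prevent disulfide scrambling, and compare the same lysate with and without DTT on a 15% gel, using a 0.2 µm membrane. If the non-reduced signal is weak, soaking the gel in reductant before transfer often evens out detection.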